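Someone assaying an iron-dependent enzyme would assume that extra iron merely keeps it active. Yet when the product is a cyclic peroxide, the supplement can yield a rearranged isomer instead, probably by splitting the peroxide bond. Generally, an ingredient included for one reaction may perform another when offered a susceptible structure.

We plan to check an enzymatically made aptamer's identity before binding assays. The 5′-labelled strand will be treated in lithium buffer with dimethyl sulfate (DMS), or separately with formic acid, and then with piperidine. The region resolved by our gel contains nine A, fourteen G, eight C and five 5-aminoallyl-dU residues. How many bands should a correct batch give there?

A prediction based on standard selectivity is insecure when the substrate is nonstandard, because side reactions can multiply the products. Our cleavage reagents occupy the iron's role, with aminoallyl-dU as the possible second target. Expecting just 23 ladder bands and 14 DMS bands could make us reject a correct batch.

Although the reason is unknown and the evidence only qualitative, aminoallyl-dU does give bands in both reactions, unlike the thymine it replaces. Whereas the enzymologist can withhold added iron, we must amend our acceptance criteria:

1. Expect 28 ladder bands, representing A, G and aminoallyl-dU.
2. Expect 19 DMS bands, representing G and aminoallyl-dU, without assuming equal intensities.
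3. Match their order to the sequence, with gaps at C.
4. Resolve any ambiguity with a thymine version, which should lack those five bands.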